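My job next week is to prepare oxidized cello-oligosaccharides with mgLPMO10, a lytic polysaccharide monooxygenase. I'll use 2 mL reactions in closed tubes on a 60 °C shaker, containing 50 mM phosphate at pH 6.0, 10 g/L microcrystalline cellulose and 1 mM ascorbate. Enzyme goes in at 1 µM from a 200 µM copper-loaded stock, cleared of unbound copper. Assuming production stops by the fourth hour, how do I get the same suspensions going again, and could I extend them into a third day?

The first restart is straightforward. With this recipe, mgLPMO10 stalls for want of active enzyme at both 50 and 60 °C. The liquid can still supply reducing power, so feeding it ascorbate brings no recovery. New enzyme does, and it produces more by itself than alongside another 1 mM ascorbate. The protein probably damages itself oxidatively, but that is an interpretation.

For the first two days, I will do the following.

1. I'll start each tube with 10 µL of enzyme stock and the usual ascorbate, since a new mixture has no other reductant.
2. At four hours, I'll put in another 10 µL of stock, giving an additional 1 µM, and nothing else.
3. I'll close the tubes and continue shaking at 60 °C for 20 hours.
4. I'll filter a sample and quantify the soluble oxidized products by chromatography. Using twice the enzyme doesn't guarantee twice the harvest.

A third day would mean a second restart, and it is unsettled whether that works. Before committing the whole preparation, I'll try it on part.

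1. I'll take two samples a couple of hours apart to confirm that product has stopped rising again.
2. I'll mix thoroughly, so that each portion gets equal solids, and divide the suspension into replicate tubes.
3. These will receive buffer, 1 µM enzyme, 1 mm-matched ascorbate as in the starting mixture (1 mM), or enzyme plus ascorbate, all brought to one final volume.
4. After about 20 hours, I'll filter, measure and subtract the buffer control.

If either ingredient alone restores production and is at least as good as the two together, I'll use that ingredient. If the two together do best, I'll use both. If everything stays flat, I'll examine the cellulose, oxygen, pH, temperature and enzyme stock.

For the first afternoon, I'm setting aside 10 µL of enzyme per tube and leaving ascorbate out of the top-up.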